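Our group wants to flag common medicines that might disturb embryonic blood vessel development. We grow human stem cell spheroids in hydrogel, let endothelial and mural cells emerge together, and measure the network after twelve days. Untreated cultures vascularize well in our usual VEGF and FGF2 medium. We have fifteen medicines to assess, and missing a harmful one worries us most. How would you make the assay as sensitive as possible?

The customary move is to lower VEGF until the network is half-maximal, but these cultures may never reach that point. They generally make about as much network with no added factors. What changes is the route: vessels begin inside unsupplemented spheroids, while VEGF and FGF2 encourage sprouting outward. Neither condition is more sensitive to everything. Notch inhibition can erase vessels with supplements yet preserve their area in basal medium, whereas BMP inhibition leaves less area in basal medium.

Expose cultures to each medicine on days 2–12 both without supplements and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Keep the conditions on one plate and judge each against its own vehicle wells and their variability. Measure area and branching, and look for sheets or rounded cells. Flag a medicine if either condition is disturbed, then check apparent differences with a medicine-by-medium interaction test across separate differentiations.

The supporting evidence is narrow, so try 20 µM DAPT in both media with your line first. Even two negative results cannot establish safety in pregnancy.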